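Blotting brain extracts for amyloid precursor protein's KPI domain is supposed to measure the secreted form. I note that the full-length protein carries that domain too and runs almost alongside, so the band can overstate secretion.

My other reading concerns fungal auxin on chromatography plates. Another metabolite can travel just as far, and betrays itself by its colour and its response to the precursor tryptophan. In both cases, one position hides two substances until a second property is examined.

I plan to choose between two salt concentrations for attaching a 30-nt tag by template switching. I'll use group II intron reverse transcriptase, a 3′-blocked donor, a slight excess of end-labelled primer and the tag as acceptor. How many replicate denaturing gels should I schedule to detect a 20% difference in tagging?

My longer band corresponds to their band or spot, and untagged cDNA to the hidden companion. The enzyme can enter another blocked donor internally or at its end, and free primer can start at template ends, so even correctly sized products may lack the tag. Replicates would only make an inflated value precise, and I might choose the salt that favours side products.

My second property must be sequence. Before fixing replicate numbers, I'll run a replicated pilot at both salts and sequence each longer region, with tag-independent amplification. I'll credit only the share where a properly primed, complete donor copy continues into tag, then size the experiment from the scatter in those corrected values.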